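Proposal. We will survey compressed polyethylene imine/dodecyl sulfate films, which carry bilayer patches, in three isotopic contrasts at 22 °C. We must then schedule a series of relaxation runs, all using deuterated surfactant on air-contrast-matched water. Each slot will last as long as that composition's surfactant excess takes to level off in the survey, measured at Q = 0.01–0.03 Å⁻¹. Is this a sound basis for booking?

Review. Several contrasts on a patchy film raise the question of whether one sample is being made to speak for another. Imposing a false equality pushes error into whatever is estimated. In these films, coverage near 40% in two contrasts can be undetectable with deuterated surfactant on D2O, so a shared coverage can distort the fit.

That may well happen in this survey, but it cannot reach the timetable. The duration comes directly from the composition that the later runs will use, and the D2O curves never enter the calculation. I support the booking as proposed. Follow the low-Q excess to its plateau, add the usual time for spreading and alignment, and multiply by the number of runs.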